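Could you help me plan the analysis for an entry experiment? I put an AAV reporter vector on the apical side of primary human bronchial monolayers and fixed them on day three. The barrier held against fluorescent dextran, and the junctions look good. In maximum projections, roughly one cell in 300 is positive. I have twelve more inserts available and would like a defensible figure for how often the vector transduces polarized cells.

Your figure depends mostly on the height of each positive, which projections discard. Even a tight monolayer may have unpolarized cells lying on it, and scoring just the top slices would favor them further.

1. Label nuclei, ZO-1 and cell outlines, and use a mounting spacer. Acquire full-height confocal stacks in fields chosen beforehand, with slices at most 1 µm apart.
2. Trace the junctional network without viewing the reporter, judging height locally because membranes ripple.
3. Classify every positive in both orthogonal views as joined into that network, perched above it, or uncertain.
4. Divide integrated positives by all integrated cells. Give the perched count separately, and recalculate with uncertain cells included.
5. Aim for 100 integrated positives, giving about ±20% relative precision. If none appear among N cells, the approximate 95% upper limit is 300/N percent.
6. Use the spare inserts for unexposed controls, earlier fixation and apical washes. Positives that appear inside the sheet first, then above it or in the wash, suggest true entry followed by extrusion. Your day-three count would then be too low.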